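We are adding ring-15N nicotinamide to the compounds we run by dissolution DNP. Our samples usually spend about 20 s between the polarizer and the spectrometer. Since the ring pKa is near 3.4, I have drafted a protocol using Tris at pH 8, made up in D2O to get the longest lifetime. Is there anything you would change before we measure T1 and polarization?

I would switch to H2O and raise the pH to 13. This nitrogen relaxes within seconds at low field near neutrality. Mild alkali gives some signal, but the lifetime keeps growing some ten units past the pKa. Heavy water offers no cure at neutral pH, and it costs you T1 and polarization in base.

Use 40 mM Tris, 0.2 g/L EDTA and approximately 0.15 M NaOH, and make sure the dissolved sample reads pH 12–13. You can then carry it without a magnet or protective additive. Put the base only in the solvent, since the stock would slowly hydrolyze.

Measure the sample while it is still alkaline. Any necessary acid should be pretitrated and mixed in well at the spectrometer just before acquisition, at a considerable cost in signal. Obtain T1 from 1/T1 = 1/T1obs + ln(cos α)/TR, where α is the flip angle and TR the repetition time. Count newly formed nicotinate, 1.8 ppm upfield, in your thermal integral.

Labs do not all agree on this behavior, so run pH 8 and pH 13 on your own system.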